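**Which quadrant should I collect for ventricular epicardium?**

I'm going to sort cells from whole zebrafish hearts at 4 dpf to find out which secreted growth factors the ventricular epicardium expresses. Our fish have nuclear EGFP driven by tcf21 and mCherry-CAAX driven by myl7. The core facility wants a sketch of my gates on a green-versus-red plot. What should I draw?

Most people draw a green-only box, but that loses some ventricular epicardial cells, which are weakly red in these fish for reasons still unknown. You would probably get disproportionately many outflow tract cells.

First put intact 4 dpf hearts under a confocal and find where the red-positive epicardial cells sit. If they are on the ventricle, extend your box to include live double-positive singlets. Purity isn't assured, so collect red-only cardiomyocytes too, and compare epicardial and sarcomeric markers, such as wt1a and myh7, to screen for gross contamination.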